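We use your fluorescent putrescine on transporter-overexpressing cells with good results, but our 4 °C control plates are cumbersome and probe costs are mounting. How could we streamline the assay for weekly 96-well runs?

Replace the weekly 4 °C plate with competition wells on the same 37 °C plate, then reduce probe concentration and volume.

1. Validate the swap. For two runs, compare the cold control with a 100-fold or greater excess of unlabeled putrescine, up to around 1 mM, added with the probe. Check viability, since overexpression can sensitize cells to polyamines. Competition may leave a higher background because cold also suppresses endocytosis and passive entry.

2. Titrate the probe. Test your current concentration, half and a quarter at 15, 30 and 60 minutes. Choose the lowest that gives linear uptake and good control separation, ideally a Z′ above 0.5.

3. Reduce the volume. Use 50 µL in standard wells or 25 µL in half-area plates. Halving both volume and concentration cuts probe use by 75%.

4. Fix the layout. Run samples in triplicate, with four to six wells each for total uptake and competition, plus a few empty-vector and no-probe wells.

5. Simplify handling. Add one master mix by multichannel pipette, stop with three ice-cold washes, and read in black, clear-bottom plates. Normalize to a spectrally separate nuclear stain to avoid a protein assay.

Freeze the probe in single-run aliquots protected from light. If putrescine competes poorly or is toxic, try the competing substrate MGBG (10 µM, 30-minute pretreatment) or a transport inhibitor such as AMXT-1501 after checking it in your cells. If your transporter is ATP13A4, choose MGBG over benzyl viologen, which can leave uptake in overexpressers unchanged. Keep the cold plate for new cell lines or unexplained changes in background.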